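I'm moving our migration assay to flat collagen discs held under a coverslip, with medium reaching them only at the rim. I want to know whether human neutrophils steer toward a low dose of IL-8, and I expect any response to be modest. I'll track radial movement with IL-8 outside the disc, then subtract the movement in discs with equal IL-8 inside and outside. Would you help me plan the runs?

Plan for the possibility that your control moves outward too. Neutrophils do so slightly in 10 µl collagen droplets with uniform 100 ng/ml IL-8 or 10 nM fMLP. That is not established for discs or lower doses, but a similar drift could cancel your modest signal on subtraction. It could be genuine attraction caused by adsorption to collagen, or a bias unrelated to gradients.

Cast four sets from each of several donors, with IL-8 outside only, inside only, in both places and in neither. Film each for 20 minutes from the addition of medium, using identical settings, and calculate speed and mean radial velocity.

Use the uniform discs against the IL-8-free ones for speed, and give their drift its own column. Assess direction against IL-8-free and inside-only discs, looking for inward travel in the latter.

If the drift proves consistently tiny beside the gradient response, keep your subtraction. If not, show the response minus each control, as neither is proven more accurate. Should they lead to different answers, claim steering only with consistent inward travel, and otherwise report it as unresolved.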